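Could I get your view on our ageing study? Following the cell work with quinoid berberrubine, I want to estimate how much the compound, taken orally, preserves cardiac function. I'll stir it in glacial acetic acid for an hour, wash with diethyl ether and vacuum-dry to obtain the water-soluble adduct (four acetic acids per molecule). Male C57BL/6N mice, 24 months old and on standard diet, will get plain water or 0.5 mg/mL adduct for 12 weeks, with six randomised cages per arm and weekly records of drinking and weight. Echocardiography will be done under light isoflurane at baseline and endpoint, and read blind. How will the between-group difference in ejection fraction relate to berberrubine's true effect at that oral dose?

My first thought is that the treated mice receive acetic acid and the controls don't. Four acetic acids add about 240 to berberrubine's molecular mass of about 321, so the bottles contain roughly 0.29 mg/mL berberrubine and 0.21 mg/mL acetic acid, or 3.6 mM. If a mouse drinks around 4 mL daily, that is about 14 µmol of acetate. I would expect a cardiac effect to need tens of times more, since gut fermentation already supplies far more than this.

Could the adduct be absorbed or cleared differently from the parent? Acetic acid protonates the quinoid form reversibly, leaving the skeleton intact. Once it is dissolved and swallowed, local pH sets its form, and stomach acid would protonate the parent too. Clearance should therefore be the same. Predissolving might improve absorption over a poorly dissolving powder, but the effect would still be berberrubine's.

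I also wonder whether bitterness could reduce drinking enough to alter cardiac loading. That would take sustained dehydration or weight loss, which seems unlikely once the mice adjust and which your weekly records would reveal.

So I expect the between-group difference in ejection fraction to be a fair estimate of berberrubine's true effect when taken in solution, with no material inflation or masking from the adduct. I would report the dose as berberrubine equivalents, 57% of the adduct mass, using measured intake. For a 35 g mouse drinking 4 mL, that is roughly 33 mg/kg/day.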